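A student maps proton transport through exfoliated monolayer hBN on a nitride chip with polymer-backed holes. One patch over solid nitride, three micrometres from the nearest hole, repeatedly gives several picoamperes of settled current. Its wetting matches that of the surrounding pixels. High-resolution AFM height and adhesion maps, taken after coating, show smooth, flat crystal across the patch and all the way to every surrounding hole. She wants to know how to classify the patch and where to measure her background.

**1. Most people would first suspect leakage or damage. When would that be misleading?**

It can mislead when the current follows a wrinkle connected to a polymer-backed hole, even one outside the scan. Protons may then cross the monolayer and move along the space beneath the fold, probably through water, while the substrate remains intact. Evidence for that route is limited, so it is checked by comparing current with morphology.

**2. Could that explain this patch?**

No, because the crystal lies flat between the patch and all the surrounding holes. The images were taken after coating, so they would include any wrinkles that the polymer introduced. With no channel available, the ordinary suspicion of leakage or damage is the right one.

**3. What should she do next?**

She should flag the patch as a suspected device fault, leave it out of her transport results, and check the nitride and electrical insulation for a leak. If the fault is local, she can measure the background as usual, by averaging settled currents on the support away from the patch and the hole rims.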